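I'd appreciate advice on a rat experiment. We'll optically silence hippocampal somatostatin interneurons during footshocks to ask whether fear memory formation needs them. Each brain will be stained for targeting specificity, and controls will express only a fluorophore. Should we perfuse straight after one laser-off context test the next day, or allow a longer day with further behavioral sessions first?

Off-target expression is most people's concern in rats, but your staining will reveal it. Notice, though, that the short version never revisits the conditions under which the animals learned. Retrieval can become tied to those conditions, internal ones included. In mice, this silencing can leave fear that emerges when it is repeated, probably because disinhibited principal cells were recruited. Even the mouse findings are mixed, so in rats it is a suspicion to test. If it holds, you would mistake poor access for poor learning.

Take the longer day, because low laser-off freezing won't settle whether memory formed. Start with shock-free sessions in a novel context and the training context, in counterbalanced order, each with two minutes off, three on at training settings, and two off. Then run your planned test. Look for a reversible increase beyond that in fluorophore rats and in additional opsin rats shocked without light. Check both contexts before suggesting impaired formation, as some manipulations may restore freezing only in the familiar one.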